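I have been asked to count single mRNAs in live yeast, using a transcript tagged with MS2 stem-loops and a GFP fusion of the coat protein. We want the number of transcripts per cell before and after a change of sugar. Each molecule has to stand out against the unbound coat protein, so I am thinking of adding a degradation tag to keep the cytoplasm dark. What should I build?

A dark cytoplasm is only useful if the spots survive. On LacO arrays in budding yeast, N-terminally tagged GFP-LacI with the CLN2 degron gives spots roughly 15 times dimmer than stable protein from a weak promoter, at similar background. Whether MS2 coat protein suffers likewise is unknown, but dim transcripts would go uncounted. To find out, I could image both versions with identical tag position, reporter and settings, comparing spots at equally low background in a few independent transformants. My first build will be degron-free coat protein under a weak promoter.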